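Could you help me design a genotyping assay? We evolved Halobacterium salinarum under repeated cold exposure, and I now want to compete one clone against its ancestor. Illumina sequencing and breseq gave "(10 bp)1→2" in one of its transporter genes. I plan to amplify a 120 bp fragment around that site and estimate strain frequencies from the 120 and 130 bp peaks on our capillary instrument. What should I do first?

First establish the allele's size. In Halobacterium, that call probably marks a whole insertion sequence, of which breseq has reported only the duplicated target. Your 130 bp peak would then never appear, making the mutant look absent.

Amplify each pure strain with unique flanking primers, allowing extension for several kilobases. If the mutant product gains roughly 0.5–2 kb, sequence both ends. Then design similarly sized assays for one element junction and the uninterrupted site, and calibrate them on known mixtures. Keep your original design only if the copies prove adjacent.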